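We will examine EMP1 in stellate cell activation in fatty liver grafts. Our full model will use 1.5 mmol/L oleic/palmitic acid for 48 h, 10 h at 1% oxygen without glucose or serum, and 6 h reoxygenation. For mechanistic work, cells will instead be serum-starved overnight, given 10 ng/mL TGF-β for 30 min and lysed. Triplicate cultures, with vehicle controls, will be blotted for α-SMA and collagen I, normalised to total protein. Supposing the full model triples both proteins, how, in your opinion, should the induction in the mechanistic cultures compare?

The comparison depends on what can change within 30 minutes. TGF-β phosphorylates SMAD2 and SMAD3 in that time, and early transcription begins. Accumulating α-SMA and collagen I protein takes much longer, usually becoming clear after 24 to 72 hours. Cultured stellate cells already contain both, so tripling them would require making twice the existing pool in half an hour, which is implausible. The full model allows 64 hours.

A second concern is that TGF-β reproduces only part of the stimulus from lipid loading and hypoxia-reoxygenation. That could alter the eventual size of the response, or EMP1's involvement, but it cannot be assessed here. Even a perfectly representative stimulus would leave these proteins essentially unchanged so early.

The mechanistic cultures should therefore show roughly the same α-SMA and collagen I as vehicle, about onefold against the full model's threefold. That would not be evidence against a role for TGF-β or EMP1. The 30-minute lysates are best used for phosphorylated and total SMAD2/3, with separate cultures treated for 24 to 48 hours, alongside time-matched vehicle controls, for the activation markers.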